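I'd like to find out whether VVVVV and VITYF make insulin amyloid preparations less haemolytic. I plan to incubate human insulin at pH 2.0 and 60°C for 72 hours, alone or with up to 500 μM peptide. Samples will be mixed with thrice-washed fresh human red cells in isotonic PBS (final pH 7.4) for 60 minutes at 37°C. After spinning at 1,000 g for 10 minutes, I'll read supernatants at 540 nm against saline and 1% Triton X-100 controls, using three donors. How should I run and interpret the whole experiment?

Damaged red cells release haemoglobin, so supernatant absorbance tracks lysis from anything added. Could the peptides contribute? Lytic peptides are typically longer, cationic and amphipathic, so these essentially uncharged pentapeptides are unlikely to matter after dilution.

Run a peptide dose series with insulin concentration, haematocrit and solvent matched, in triplicate for each donor. Include fresh insulin, vehicle and identically incubated peptide-only controls. Calculate percentage haemolysis as 100 × (sample − saline)/(Triton − saline), and compare treatments within donors.

A dose-dependent fall below insulin incubated alone means the peptide makes the preparation less haemolytic. Thioflavin T and electron microscopy will then show whether that protection accompanies reduced fibril formation.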